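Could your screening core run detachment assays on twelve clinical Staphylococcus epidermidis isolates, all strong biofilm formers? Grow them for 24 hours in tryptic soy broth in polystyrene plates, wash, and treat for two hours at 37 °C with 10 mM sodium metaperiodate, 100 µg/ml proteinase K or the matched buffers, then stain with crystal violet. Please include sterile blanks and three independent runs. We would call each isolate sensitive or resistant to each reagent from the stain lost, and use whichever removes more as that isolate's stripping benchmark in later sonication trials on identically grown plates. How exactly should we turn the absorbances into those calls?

Does this assay suit these isolates? I think so. Periodate and proteinase K detachment is routine for S. epidermidis grown in tryptic soy broth on polystyrene. Its main matrix polysaccharide has the adjacent hydroxyls that periodate attacks. Strong biofilm formers should also give plenty of signal above the blanks.

Could stain loss mislead me? Periodate can oxidise proteins too, and a mixed matrix may respond to both reagents. That would matter if you were assigning matrix chemistry, but you only want to know what removes more. Growth conditions can change the matrix, but your sonication plates will be grown identically. Soaking and washing remove some biofilm, but the matched buffers account for that. The practical limit is the reader's linear range. I would dilute dense eluates into it and correct for the dilution.

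How would I calculate removal? On each plate, I would average the replicate wells and subtract the sterile blank given the same treatment. I would divide the corrected reagent absorbance by the corrected absorbance for its own buffer. Percent removal is one minus that ratio, multiplied by 100. So 0.4 against 2.0 means 80 percent removal. I would keep negative values and report the mean and standard deviation of the three runs.

Where does the line go? I would fix it beforehand at 50 percent, as a working convention. A mean at or above that is sensitive, and a mean below it is resistant. If the runs straddle the line, I would mark the call as borderline. An isolate can be sensitive to both reagents or neither.

I am fairly confident you can run this as planned. Use the reagent with the higher mean removal as each isolate's benchmark, and record that percentage beside it. If the gap is within the variation between runs, either reagent will serve.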